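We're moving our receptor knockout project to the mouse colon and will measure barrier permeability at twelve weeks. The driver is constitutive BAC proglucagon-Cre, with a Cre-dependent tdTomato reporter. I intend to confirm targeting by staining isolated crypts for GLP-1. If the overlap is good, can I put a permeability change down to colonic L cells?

No. In mouse small intestine, this driver also labels GLP-1-negative stroma, which newborn tissue and direct promoter reporters miss. Colon may differ, but isolating crypts discards the compartment you need to check.

Section intact colon and duodenum from twelve-week-old reporter mice with and without Cre. Co-stain tdTomato with GLP-1 and score the lamina propria separately, judging position, shape and hormone together. Vimentin and α-smooth muscle actin co-stains can each identify some labelled stroma. If labelled stroma expresses your receptor, try an epithelium-restricted driver and see whether the permeability change recurs.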